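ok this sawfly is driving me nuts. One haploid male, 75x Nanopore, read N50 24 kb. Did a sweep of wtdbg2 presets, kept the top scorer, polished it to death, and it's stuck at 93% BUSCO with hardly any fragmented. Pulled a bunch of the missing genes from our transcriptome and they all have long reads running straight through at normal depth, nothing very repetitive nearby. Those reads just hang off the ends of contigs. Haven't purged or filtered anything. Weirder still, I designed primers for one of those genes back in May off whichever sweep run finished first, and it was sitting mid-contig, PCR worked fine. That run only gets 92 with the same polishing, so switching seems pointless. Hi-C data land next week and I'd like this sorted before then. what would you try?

I'd try merging the two runs. Your May gene suggests that 92% and 93% hide different missing sets. Some wtdbg2 presets use ordinary k-mers and others homopolymer-compressed ones, which can drop different pieces, probably because they find different read overlaps.

1. Compare the missing IDs in the two polished runs' BUSCO tables, which takes minutes. The combined complete set gives you a rough ceiling. If both used the same k-mer type, add a run with the other (-p 0 -k 17 for ordinary, -p 19 -k 0 for compressed).

2. If the sets differ, run quickmerge with the more complete assembly as query, -ml 10000 and -l near the other's N50, then polish. Not every gene will transfer. Keep the merge if BUSCO and contiguity improve, reads span each new join, and size and duplicated BUSCOs aren't inflated.

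3. Meanwhile, reassemble with Flye, using --nano-hq for recent high-accuracy reads or --nano-raw for older ones. It takes about a day and may beat the merge. NextDenovo is a good second try. Polish equally, then check BUSCO and your transcriptome genes. Skip purging, since a haploid male has no haplotigs.

4. If gaps remain, patch the best assembly from the others with RagTag patch, or locally assemble the overhanging reads.

5. Search for anything missing from every assembly in the reads and transcriptome. Genes absent from those too may be lost or too divergent for BUSCO to call.

Settle the contigs before scaffolding, because neither Hi-C nor more polishing will restore absent sequence.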